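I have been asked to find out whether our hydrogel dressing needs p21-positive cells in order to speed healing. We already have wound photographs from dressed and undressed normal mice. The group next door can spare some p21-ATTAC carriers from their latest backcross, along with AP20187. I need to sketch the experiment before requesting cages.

I should breed homozygotes and inject 2 mg/kg just before wounding. Backcross carriers have one copy, probably too little for single-dose killing, so the gel could falsely appear independent of these cells. Waiting could fool me too, since stored mRNA yields p21 in around 90 minutes and the cells act early. I'll compare the gel's benefit under drug and vehicle across days 1–3, normalizing areas to day 0. Other groups' experience is uneven, so I'll confirm loss of dermal cells with p21 protein at 24 hours before believing any null.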